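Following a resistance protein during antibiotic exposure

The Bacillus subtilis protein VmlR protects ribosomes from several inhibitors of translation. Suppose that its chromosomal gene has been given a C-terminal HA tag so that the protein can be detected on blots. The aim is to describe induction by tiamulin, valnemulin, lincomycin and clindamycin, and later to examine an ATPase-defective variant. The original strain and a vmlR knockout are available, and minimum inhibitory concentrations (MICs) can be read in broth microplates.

Begin by establishing how well the tagged protein protects against each of the four drugs. Testing one pleuromutilin and one lincosamide seems economical, but drugs that share a binding site need not respond alike to tagging. Resistance to one may be intact while resistance to its analogue falls roughly eightfold. Evidence on how often this happens is thin, so only direct measurement settles it for a given construct.

1. Assay parent, tagged strain and knockout side by side on every drug. Save wells by fitting the range to each strain, and keep all four drugs.

2. Expect the tagged MIC to equal or fall below the parent's. Use twofold dilutions spanning the knockout's MIC to twice the parent's. On a crowded plate, centre about fourfold below the parent and extend at least 32-fold below.

3. For each drug, calculate loss = parent MIC ÷ tagged MIC, and retained protection = tagged MIC ÷ knockout MIC. A single dilution step remains unresolved until reproduced.

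4. Accept partial loss in an expression reporter if protection is clear on every drug. About eightfold above the knockout is a rough guide, though it is not a validated threshold. Redesign the tag if the strain nears the knockout or if native activity is the question.

5. Set exposures from the tagged MICs, since a mild dose for the parent may arrest the reporter. Examine a dose series for each drug by growth curve and blot. Extend it to 1% of the MIC or lower, because induction can peak at a few percent and fade as growth slows.

6. Compare the ATPase variant with the tagged strain from which it was made, and report the tag's cost separately for each drug.

A weakened protein may also shift the induction curve. Where native dose dependence matters, measure the transcript in the untagged parent.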